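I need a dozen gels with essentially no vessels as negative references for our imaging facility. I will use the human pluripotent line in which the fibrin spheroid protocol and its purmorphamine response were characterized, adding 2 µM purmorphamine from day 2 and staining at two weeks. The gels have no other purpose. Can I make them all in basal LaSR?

Concluding that you need a second medium would double your work for nothing. Testing with and without VEGF and FGF2 matters when a compound's response could depend on them. In your line, for example, DAPT prevents evident vessels with the factors but only thins and shortens them without.

However, 2 µM purmorphamine blocks vessels almost or entirely in both media in that line, and you want only the resulting gels. Refresh the treatment every three days through day 12, check the staining against a vehicle gel, and make the whole batch in basal LaSR.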